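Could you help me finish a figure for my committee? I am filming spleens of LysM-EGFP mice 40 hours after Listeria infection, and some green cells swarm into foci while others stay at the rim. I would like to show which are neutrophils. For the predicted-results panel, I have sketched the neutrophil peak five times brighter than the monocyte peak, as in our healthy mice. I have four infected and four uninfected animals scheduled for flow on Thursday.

Redraw the infected panel with the two peaks almost on top of each other, and keep the fivefold gap for the healthy panel only. Once Listeria is established in the spleen, neutrophils and inflammatory monocytes carry similar levels of EGFP. The lysozyme promoter can change its output with activation and maturity, so your healthy cutoff will not tell you which cells are swarming. Leave any overlap percentage off the sketch, because the evidence is sparse and only qualitative.

Use Thursday to get your own numbers. Give the infected group the dose you use for filming, harvest at 40 hours, and read all eight spleens with one set of instrument settings.

Stain for CD11b, Ly6G and Ly6C, and finish gating before you look at EGFP. Inside the CD11b-positive gate, your neutrophils are the Ly6G-positive cells with intermediate Ly6C. Your inflammatory monocytes lack Ly6G and have high Ly6C.

Next, work out each mouse's ratio of median EGFP, with neutrophils on top. I expect it to drop toward one with infection. Overlay the two histograms using common bins, rescale each so its bars add to one, and total the shorter bar at every position. Halving that total gives the best error you could achieve with equally common populations. Complete overlap would therefore leave you with a coin toss.

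Before interpreting a merger, make sure your four healthy mice show the familiar gap and the antibodies still give two distinct populations in the infected four. If both hold, the merger is probably real. Compare each population with its healthy level, too. Your old cutoff would overcount neutrophils if monocytes rose, and undercount them if neutrophils fell.

If the overlap is substantial, caption both swarming and rim cells as myelomonocytic. To say that the swarmers are neutrophils, add a separate neutrophil label, or deplete them and confirm by surface staining that monocytes were spared.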